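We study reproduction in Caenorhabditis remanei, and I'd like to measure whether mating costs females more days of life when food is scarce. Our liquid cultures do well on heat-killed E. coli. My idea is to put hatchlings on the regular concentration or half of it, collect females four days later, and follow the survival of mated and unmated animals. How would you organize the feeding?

Give all hatchlings the regular concentration, and introduce the reduced diet only after washing the young adults. Otherwise you may have hardly any mature females to collect. The related C. elegans can stall as dauer larvae when heat-killed food is merely halved, despite growing on far thinner suspensions of live bacteria. That warning has limited support and may not transfer to your species. If scarcity during growth matters to your question, first watch a small half-ration culture daily for a week, and proceed only if nearly every animal reaches adulthood.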